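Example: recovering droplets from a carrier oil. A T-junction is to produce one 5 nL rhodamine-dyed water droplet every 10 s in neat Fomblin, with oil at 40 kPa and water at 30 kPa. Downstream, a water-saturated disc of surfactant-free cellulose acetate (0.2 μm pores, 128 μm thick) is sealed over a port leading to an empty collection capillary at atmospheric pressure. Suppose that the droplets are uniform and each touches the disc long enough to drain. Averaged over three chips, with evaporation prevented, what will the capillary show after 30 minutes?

Let's start with what membrane phase separation was built for: water and ordinary organic solvents, with a membrane that strongly prefers one liquid. It relies on the pores staying filled with that liquid, and on enough interfacial tension to keep the other out. Do we have those properties here? Cellulose acetate is hydrophilic even without a wetting agent, and we have saturated it beforehand. Fomblin has a low surface tension against air, but what matters is its tension against water, which is roughly 40 to 50 mN/m without surfactant.

Could our driving pressure still push oil through? We estimate the entry pressure as four times the tension, times the cosine of the contact angle, divided by the pore diameter. For 0.2 μm pores, that gives roughly 800 kPa with perfect wetting. Even if imperfect wetting and oversized pores cut this fivefold, we have 160 kPa, while the disc sees less than the 40 kPa at the inlet. With a sound seal and no drying, oil breakthrough is unlikely.

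We should also ask whether the disc holds back our sample, since these filters normally handle millilitres. At roughly 70% porosity, it contains about 90 nL per square millimetre, which matters on our scale. However, those pores are already full, so each droplet entering displaces an equal volume into the capillary. The stored water, along with some rhodamine adsorption, delays and dilutes the colour without reducing the volume.

Now we count. One droplet every 10 s gives 180 droplets in 30 minutes, at 5 nL each. We should see a continuous, essentially oil-free water column growing at about 30 nL per minute and reaching about 0.9 μL on average, while the Fomblin carries on past the disc. The first liquid will be paler than the droplets, with colour building at a rate that depends on the disc's area and dye uptake.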